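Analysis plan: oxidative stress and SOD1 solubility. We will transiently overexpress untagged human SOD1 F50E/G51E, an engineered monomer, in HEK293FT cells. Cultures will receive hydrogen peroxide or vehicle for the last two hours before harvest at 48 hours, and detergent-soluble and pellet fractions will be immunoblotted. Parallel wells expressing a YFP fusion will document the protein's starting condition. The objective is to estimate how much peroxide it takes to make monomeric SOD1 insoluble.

The dose analysis requires a soluble starting population, which will be established first. Without any peroxide, this overexpressed construct becomes about as insoluble as the disease mutant A4V by 48 hours, probably through loss of dimerization. The YFP wells cannot certify the starting condition, since the human fusion looks soluble even when the untagged protein pellets.

We will express untagged monomer, wild type and A4V separately, with the planned DNA dose, harvest time and detergent, and compare pellet-to-supernatant ratios across three repeats. If the monomer lies well above wild type, we will reduce expression and fractionate again to learn whether that helps.

Should the baseline remain high, treated cultures will be compared with their own vehicle controls at both 24 and 48 hours. No constant background will be subtracted, and any increase will be reported as additional insolubility in a protein that already pellets.

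We will estimate a dose for converting soluble monomer to insoluble protein only under conditions where untreated monomer fractionates close to wild type.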